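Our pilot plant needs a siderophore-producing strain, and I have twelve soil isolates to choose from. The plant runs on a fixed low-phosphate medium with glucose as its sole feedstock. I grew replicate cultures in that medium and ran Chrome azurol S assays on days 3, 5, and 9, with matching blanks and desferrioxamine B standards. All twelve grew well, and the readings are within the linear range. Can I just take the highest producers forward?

Yes, you can. Screening on one medium misleads when you want to know what strains could make under other conditions, since carbon source and phosphate can hold a good producer back. Your plant's medium is fixed and you tested in it, so these are the titers that matter.

Compute (blank − sample)/blank from the 630 nm readings, read the concentrations off your standard curve, and account for any dilution. Rank the isolates by their best sampling day and advance the leaders, counting small differences as ties.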